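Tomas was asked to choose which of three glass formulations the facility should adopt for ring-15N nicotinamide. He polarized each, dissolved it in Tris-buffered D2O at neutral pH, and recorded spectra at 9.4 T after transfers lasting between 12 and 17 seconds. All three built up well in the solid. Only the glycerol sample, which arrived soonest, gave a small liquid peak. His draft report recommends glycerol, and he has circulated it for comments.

The ranking is not yet supported, because these runs mostly reflect transfer loss. In neutral solution the ring nitrogen has an estimated low-field T1 of two or three seconds. By exp(−t/T1), arriving five seconds earlier gives several times more signal, whichever glass was used.

Tomas should repeat the comparison in ordinary water at pH 12–13, where polarization survives without a transfer magnet or protective additive. Being well above the pKa of 3.35 is not enough, as the lifetime is still improving beyond pH 9. His D2O offers no rescue at neutral pH, and he should drop it in base too, where it tends to reduce lifetime and polarization.

He should keep all three stocks free of base to avoid hydrolysis. The dissolution solvent should be H2O with 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH, brought to pH 13. For every formulation, he should confirm that the dissolved sample is at pH 12–13, hold the transfer time constant and detect without adding acid. Neutralizing would introduce large, variable losses. Solvent volume must also match, since a larger volume can lengthen T1.

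Next he should fit the peak near 300 ppm and remove the effect of pulsing with 1/T1 = 1/T1obs + ln(cos α)/TR, using his flip angle α and repetition time TR. About 30 seconds is reasonable.

He can then rank the glasses by polarization against a thermal reference. That integral must include the nicotinate formed during long averaging, about 1.8 ppm upfield, or polarization will be overstated. A trehalose glass with 29 mM trityl and 0.5 mM gadolinium is a useful benchmark, for which roughly a tenth is a reasonable polarization to hope for.

Alkaline transfer has little replication and mixed results elsewhere, so he should first verify it with one formulation at several pH values, then replicate the ranking.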